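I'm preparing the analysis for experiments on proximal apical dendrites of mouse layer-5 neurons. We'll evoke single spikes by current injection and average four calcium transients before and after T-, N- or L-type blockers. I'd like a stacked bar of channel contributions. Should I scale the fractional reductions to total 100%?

Stacking treats each loss as belonging to one target, but a drug that touches a neighbouring process folds that effect in too. The kinase inhibitor C16, for instance, prevents stress granules without lowering its target's downstream signal, possibly by relocating RNA-binding proteins.

Your blockers can alter the spike itself. ML218 plus NNC 55-0396 can shrink it, probably enlarging your T-type segment. N-type block can broaden it through lost BK potassium channel activation, raising calcium and making that segment negative. Scaling would spread those errors everywhere.

Results vary by lab, so check with voltage imaging at your calcium site for each blocker. If calcium rises or the spike broadens early, retest after blocking BK with 1 μM iberiotoxin. Until then, plot separate, signed drug effects, unranked, and state that spike changes may contribute.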